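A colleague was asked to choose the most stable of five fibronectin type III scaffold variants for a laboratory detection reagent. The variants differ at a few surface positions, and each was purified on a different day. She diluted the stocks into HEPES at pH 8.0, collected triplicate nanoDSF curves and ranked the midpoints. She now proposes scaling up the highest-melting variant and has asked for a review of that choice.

A melting curve reflects the protein together with whatever it collected during preparation. Surface histidines and carboxylates can retain stray zinc or nickel even in proteins with no natural metal site, and binding to the folded state raises Tm. These variants differ in both surface and purification history, so the winner might simply carry more metal. Replicates from one stock cannot reveal that.

Before scaling up, she should split all five stocks. One half of each, and the buffer, should be mixed gently for an hour with about 50 mg/mL Chelex, previously equilibrated to pH 8.0. Any ligand tested later needs the same treatment. After removing the resin and rechecking pH and concentration, she should melt both halves in matched triplicates, preparing them in metal-free plastic.

Wherever Tm(untreated) − Tm(treated) clearly exceeds scatter, she should look for agreement with 1 mM EDTA, no further fall on retreatment, and recovery with one equivalent of the suspected metal.

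She should then choose using the treated values. The ranking may hold, but for now it describes only the variants as purified.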